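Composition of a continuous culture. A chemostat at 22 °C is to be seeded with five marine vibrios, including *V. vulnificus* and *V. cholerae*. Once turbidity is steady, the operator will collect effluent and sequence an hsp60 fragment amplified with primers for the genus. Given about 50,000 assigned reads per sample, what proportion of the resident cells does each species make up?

The natural first move is to equate read proportions with cell proportions. This overstates *V. vulnificus* and *V. cholerae*, by a factor just above two when each constitutes a tenth of the population. Dividing by two is no remedy: inflation changes with abundance, and their additional hsp60 copy remains only a candidate explanation.

Instead, assemble replicated equal and skewed communities from counted cells, process them like the effluent, and compare output with input. Without a conversion supported by those standards, state read proportions and warn that these two may exceed their cell proportions.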